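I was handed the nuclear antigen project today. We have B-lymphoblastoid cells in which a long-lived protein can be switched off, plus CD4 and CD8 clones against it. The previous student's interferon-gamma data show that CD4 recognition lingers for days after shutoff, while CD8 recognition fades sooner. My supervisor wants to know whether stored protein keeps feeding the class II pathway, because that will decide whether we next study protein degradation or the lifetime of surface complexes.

Lingering recognition fits either explanation, so another decay curve won't settle this. Switching the gene back on would mostly show me the slow buildup of protein. I need to clear the surface and see whether epitopes come back without new synthesis.

My instinct is that acid only clears class I, but that belief comes from washes lasting a few minutes. Twenty minutes in the cold can clear class II recognition too, and lymphoblastoid cells can survive to present again.

1. I'll take steadily presenting cells, switch expression off, and strip one batch immediately and another 48 hours later. A batch with expression left on will show normal recovery.
2. For each strip, I'll wash in PBS and resuspend gently in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice.
3. I'll neutralise in excess complete medium, wash several times and reculture beside matching unstripped cells.
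4. I'll sample at once, through that day and over several more. Each sample gets 10 minutes in 1% paraformaldehyde, 10 minutes in 0.2 M glycine and a wash, which stops further replenishment.
5. I'll plate 100,000 targets with 2,000 T cells and read interferon-gamma at 18 hours, with a peptide titration to exclude saturation.
6. I'll calculate (stripped − background)/(unstripped − background), taking background from antigen-negative cells.

The published basis is only a handful of epitopes, so I must check viability and stimulation by peptide-pulsed stripped cells. If recognition doesn't start near zero, I'll adjust the exposure first.

The immediate strip may allow transient CD8 recovery, probably from leftover messenger RNA and internal complexes. The delayed strip is the deciding one. If CD4 recognition returns substantially while CD8 recognition barely does, and a blot shows the protein persists, I'll recommend studying degradation.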